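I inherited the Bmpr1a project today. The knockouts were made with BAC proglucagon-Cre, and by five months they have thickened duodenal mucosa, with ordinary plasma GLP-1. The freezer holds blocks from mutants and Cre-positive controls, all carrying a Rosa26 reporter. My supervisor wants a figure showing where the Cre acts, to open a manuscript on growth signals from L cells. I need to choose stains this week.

The routine choice would be chromogranin A in the epithelium, perhaps with HuC/D and then CD45 for stray cells, but none of those identifies mesenchyme. This driver recombines in hormone-negative mesenchymal cells that turn up inside villi after birth. I could make a convincing endocrine figure and overlook the cells responsible for the thickening.

So I'll use GLP-1, vimentin and α-smooth muscle actin, and tally the lamina propria separately across plenty of villi. I need both stromal antibodies to catch the different cells. Vimentin also occurs in some L cells, so I'll call a cell stromal only when its position, shape and lack of hormone agree on confocal imaging. My specificity figure will be labelled GLP-1 cells over every labelled cell, cores included.

If the mutants have expanded labelled stroma, I'll be suspicious, but that won't prove cause, and the precedent is narrow. I'll request fresh tissue to check Bmpr1a expression and deletion in separate epithelial and stromal preparations. Should both express it, our L-cell claim must wait for an epithelium-only driver.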